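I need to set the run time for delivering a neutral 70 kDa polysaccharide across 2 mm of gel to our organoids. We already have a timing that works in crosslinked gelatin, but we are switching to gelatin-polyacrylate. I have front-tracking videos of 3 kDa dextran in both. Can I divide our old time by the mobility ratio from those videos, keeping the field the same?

That could overestimate the time severalfold. Larger dextrans can slow down in gelatin but speed up in the blend, so the ratio depends on size.

Track neutral 3, 10 and 70 kDa dextrans in both gels, in triplicate, in organoid medium. Using equal periods with and without current, calculate μ = (v_on − v_off)/E, where E is current times gel resistance divided by length. Estimate the crossing time as 2 mm/(μE), using the blend's 70 kDa mobility.

Evidence for this reversal is sparse and mixed, so confirm arrival in a spare channel.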